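When choosing liver X receptor (LXR) ligands to raise or lower ABCA1, it is natural to group them by published label or scaffold. The closely related biphenyl sulfones BE1218, GSK2033 and SR9238 have all been described as inverse agonists, yet they act in opposite directions. In CCF-STTG1 astrocytoma cells treated for 24 hours in medium with charcoal-stripped serum, BE1218 partially activates an ABCA1-promoter luciferase reporter, while GSK2033 and SR9238 push it below vehicle.

The analogues act differently on purified receptor. BE1218 recruits the coactivator SRC1 as fully as the agonist T0901317 and strongly prefers LXRβ. GSK2033 and SR9238 do not recruit SRC1, and they block its recruitment by 24-hydroxycholesterol at LXRβ but not LXRα. Coactivator recruitment to LXRβ may set the direction in cells, but this isn't established, and BE1218's direction could also depend on basal LXR activity. Suppression alone doesn't prove inverse agonism. GSK2033 and SR9238 do not recruit the corepressor peptides NCOR2 or SMRT2, and may instead lower the signal by opposing endogenous sterols.

Corepressor binding alone does not reveal direction. SR9238 displaces corepressors as strong agonists do, and BE1218 resembles GSK2033 in its weak effect on corepressor-bound LXRα.

The split also holds in HepG2 cells, where BE1218 activates a lipogenic reporter and the other two lower lipogenic transcripts without loss of viability. Don't assume it carries over to endogenous ABCA1, primary astrocytes or animals. GSK2033 reportedly raises lipogenic gene expression in mice with steatohepatitis.

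The following approach works for classifying ligands.

1. Run concentration-response curves in your own cells and medium, scaled as 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Positive plateaus below 100 indicate partial agonists, and negative values indicate suppressors.
2. Start at or below 1 µM with a HepG2 nanoluciferase reporter, where higher concentrations of SR9238, XL041 and XL652 give spurious activation. Weak agonists can need more.
3. Use TR-FRET measurements of SRC1 recruitment to each isoform as supporting evidence. Agonist potency at LXRβ tracks ABCA1 reporter potency well, but take efficacy from cells, because full recruitment can accompany partial induction.
4. Retest non-recruiters by TR-FRET at LXRβ against 3 µM 24-hydroxycholesterol to reveal antagonism.

Before fixing groups, treat triplicate wells for 24 hours with vehicle, T0901317 and each ligand at its working concentration, then measure endogenous ABCA1 mRNA and viability. Provided T0901317 induces ABCA1 and the cells stay viable, group each ligand by the direction it moves ABCA1 in your cells, whatever its label or scaffold.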